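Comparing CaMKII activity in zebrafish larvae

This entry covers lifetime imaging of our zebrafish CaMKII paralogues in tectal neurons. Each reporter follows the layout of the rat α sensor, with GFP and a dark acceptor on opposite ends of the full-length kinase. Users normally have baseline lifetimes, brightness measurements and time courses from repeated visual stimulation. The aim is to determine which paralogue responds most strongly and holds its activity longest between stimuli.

A CaMKII reporter's time course depends on its assembly, because neighbouring subunits prolong activity by phosphorylating one another. Tags tolerated by rat α may disrupt a fish paralogue, which should shorten responses and weaken buildup even after normalization. The precedent is a β sensor in cell-line lysate, so effects in larvae must be tested.

1. Express every reporter and a singly tagged version of its paralogue separately in HEK293 cells for two days. The latter shows the expected assembled size.

2. Sonicate in buffered saline, ultracentrifuge, and load the supernatant onto Superose 6, which resolves megadalton complexes. Use 475 nm excitation and 507 nm emission. Compare areas at the reference position and in later peaks. This is the key measurement, because it separates holoenzymes from smaller species.

3. Run a denaturing gel, since cleaved protein also elutes late.

4. Obtain independent confirmation by fluorescence correlation spectroscopy, including a monomeric control. Measure the lateral and axial focal radii, w and z, with beads. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)] for diffusion time T, then calculate D = w²/(8T) for two-photon excitation. Holoenzymes give around 10 µm²/s and truncated monomers around 60, although your controls take precedence and single fits can mask mixtures. Titrate in untagged subunits by coexpression to probe coassembly.

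5. Test function in larvae. A mutant unable to bind calmodulin should be silent, and an autophosphorylation mutant should decay faster. Unchanged decay suggests that the original reporter lacks sustained activity.

6. Repair failing reporters with new linkers, tag positions or untagged subunits, and repeat sizing and imaging. Both are needed because endogenous subunits may already provide partial rescue. Differences lost upon repair were probably artefacts.

7. Calibrate amplitudes, since fluorophore arrangement affects signal size independently of kinetics.

8. Attribute differences to paralogues only after these checks pass. Before then, attribute them to the reporters and mention assembly as a candidate explanation.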